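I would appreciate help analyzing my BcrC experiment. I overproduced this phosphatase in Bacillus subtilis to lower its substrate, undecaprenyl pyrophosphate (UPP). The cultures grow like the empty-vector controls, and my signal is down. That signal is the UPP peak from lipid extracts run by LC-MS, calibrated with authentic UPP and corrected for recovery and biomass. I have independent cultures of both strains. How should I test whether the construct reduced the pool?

Simply comparing signals between strains can fail with a cellular reporter, because excess enzyme may halve its output nonspecifically in healthy cells. Claims about sensing then need a drug-specific shift in half-maximal dose, perhaps best found by accumulating the target. That strategy has worked unevenly, so validate it with control drugs should you study sensing.

Your calibrated LC-MS measures UPP itself, so the ordinary comparison is right. Run Welch's t test on log-transformed amounts, treating cultures as replicates, and report the fold change and confidence interval. A clear decrease means the pool shrank.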